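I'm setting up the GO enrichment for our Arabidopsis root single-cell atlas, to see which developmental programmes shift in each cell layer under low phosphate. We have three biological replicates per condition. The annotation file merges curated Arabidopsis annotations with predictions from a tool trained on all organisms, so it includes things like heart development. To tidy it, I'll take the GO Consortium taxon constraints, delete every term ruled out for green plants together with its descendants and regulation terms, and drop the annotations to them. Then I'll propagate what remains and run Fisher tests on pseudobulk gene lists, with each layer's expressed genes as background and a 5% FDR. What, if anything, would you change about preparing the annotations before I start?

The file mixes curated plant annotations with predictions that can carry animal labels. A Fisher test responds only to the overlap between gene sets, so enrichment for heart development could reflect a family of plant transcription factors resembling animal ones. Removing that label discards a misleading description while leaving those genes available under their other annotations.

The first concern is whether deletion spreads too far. I can probe that by asking where the programmes of interest sit in the graph. A root has an epidermis and a vasculature, and so does a mouse. If either broad term was restricted with animals in mind, any plant annotations beneath it would vanish. Removing regulation terms extends the damage, and the affected layers could then appear to have no developmental response to low phosphate.

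Shared names only make this plausible. It took empirical testing, so far limited, to find that epidermis development has been barred from green plants despite having a descendant curated for root genes, and that regulation of vasculature development is used in plants despite a vertebrate restriction on its target. Releases change, so looking up those two branches is the quick way to see the current position.

I would change the preparation so that constraints flag terms without overriding plant evidence. Experimentally supported plant terms and their ancestors stay, and predictions outside that set are reassigned to their nearest retained ancestors before propagation. I would inspect the annotations behind each flagged term, and hide purely animal ancestors from the reported results while keeping them in the graph. I am confident in this change, although the number of terms at stake is uncertain.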